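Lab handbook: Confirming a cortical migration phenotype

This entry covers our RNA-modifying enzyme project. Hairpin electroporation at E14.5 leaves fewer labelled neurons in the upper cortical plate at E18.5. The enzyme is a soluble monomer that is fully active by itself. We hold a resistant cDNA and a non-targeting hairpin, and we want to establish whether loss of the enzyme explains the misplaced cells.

An add-back can fail for lack of a partner when the protein needs one to fold or function. This enzyme works alone, so the ordinary rescue is appropriate.

1. Electroporate the non-targeting control, knockdown plus empty vector, and knockdown plus resistant cDNA, matching total DNA so that groups are comparable.
2. Confirm expression and titrate the cDNA, because the wrong dose can obscure recovery.
3. Compare the rescue with both other groups at E18.5. Recovery supports specificity, while persistent failure at suitable expression is a reason to suspect the hairpin and try an independent one.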